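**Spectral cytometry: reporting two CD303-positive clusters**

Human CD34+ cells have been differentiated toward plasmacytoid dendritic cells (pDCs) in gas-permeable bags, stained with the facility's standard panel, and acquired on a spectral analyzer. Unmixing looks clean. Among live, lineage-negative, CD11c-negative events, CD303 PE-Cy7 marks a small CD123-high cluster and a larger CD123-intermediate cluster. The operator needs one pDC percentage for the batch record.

**Likely cause.** The intermediate cluster may be capturing the conjugate nonspecifically, probably through the Fc receptor CD64. This can survive conventional Fc blocking. Unmixing cannot remove dye that is really on the cells, and a fluorescence-minus-one tube lacks the very antibody in question. Adding the clusters together can overstate pDCs severalfold.

**Remedy.**

1. Pretreat cells with purified human IgG together with a commercial Fc blocker. Begin with 2.5 µL each in 50 µL total, and titrate the IgG.
2. Alongside, prepare unblocked, routinely blocked and single-blocker tubes. Because PE-Cy7 is a cyanine tandem, include IgG plus monocyte blocker.
3. Leave all tubes for 15 minutes at room temperature, then add antibodies without washing.
4. Compare CD303 brightness and positivity in each cluster. Adopt the treatment that dims intermediate cells most while sparing high cells.
5. Record the percentage of CD123-high cells that remain CD303-positive out of all live cells.

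**If intermediate staining persists.** Sort both clusters and measure CLEC4C (CD303) mRNA before accepting it. Support for this remedy is narrow, so repeat the comparison whenever the culture or conjugate changes.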